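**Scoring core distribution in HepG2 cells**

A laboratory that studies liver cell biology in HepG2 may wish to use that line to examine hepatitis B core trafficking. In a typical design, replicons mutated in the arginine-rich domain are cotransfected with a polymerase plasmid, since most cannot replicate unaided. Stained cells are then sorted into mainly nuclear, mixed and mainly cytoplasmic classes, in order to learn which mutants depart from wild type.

The helper dose should be judged by its effect on localization, because the amount that best restores replication may conceal a nuclear phenotype. Weaker nuclear accumulation with excess polymerase plasmid has been described in Huh7 cells. Neither that effect nor a suitable dose can be taken for granted in HepG2, so a short calibration comes first.

Take the Huh7 starting point of less than 0.2 times the mutant plasmid's mass, for example 120 ng with 800 ng of replicon. Transfect a known nuclear mutant and wild type, each with and without polymerase plasmid, and equalize total DNA with empty vector. Score coded samples at a single time with a single antibody. Compare core by Western blot, and match levels before attributing any shift to polymerase or to a mutation.

The wild-type samples supply the baseline. In Huh7, unmutated core can be substantially nuclear, particularly early or at low expression, which is good reason to measure it in HepG2.

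Reduce the dose if the nuclear fraction declines for either construct. If both are steady, proceed at that dose, and pair every mutant with a sample lacking added polymerase.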